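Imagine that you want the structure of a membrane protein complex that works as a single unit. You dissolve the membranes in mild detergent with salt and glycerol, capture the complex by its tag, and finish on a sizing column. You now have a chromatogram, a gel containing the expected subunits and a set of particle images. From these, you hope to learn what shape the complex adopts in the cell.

Particles in detergent reflect contacts made during purification as well as those made in the cell. Freed from the bilayer, complexes can meet in new orientations. Mitochondrial SAM, for instance, pairs upside down through exposed barrel strands. Discard such pairs and you lose material. Keep them and you may mistake a contact's effects for function.

So intervene at extraction. Include 200 mM arginine before adding detergent, check the pH, and maintain it through affinity washing and elution. You can then leave it out of the sizing buffer. It probably weakens nonspecific contacts, although the mechanism is unsettled and evidence beyond fungal SAM is lacking.

For another protein, find candidates by heating it with additives from 20 to 95 °C at 1 °C per minute, watching unfolding and aggregation against buffer and water controls. Next, purify with and without each hit, and compare the concentrated products on blue-native gels. Use the lowest dose that yields mostly intact single complexes, which may be below the screening dose. Skip all this if your sample is already monomeric or you want a native oligomer.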